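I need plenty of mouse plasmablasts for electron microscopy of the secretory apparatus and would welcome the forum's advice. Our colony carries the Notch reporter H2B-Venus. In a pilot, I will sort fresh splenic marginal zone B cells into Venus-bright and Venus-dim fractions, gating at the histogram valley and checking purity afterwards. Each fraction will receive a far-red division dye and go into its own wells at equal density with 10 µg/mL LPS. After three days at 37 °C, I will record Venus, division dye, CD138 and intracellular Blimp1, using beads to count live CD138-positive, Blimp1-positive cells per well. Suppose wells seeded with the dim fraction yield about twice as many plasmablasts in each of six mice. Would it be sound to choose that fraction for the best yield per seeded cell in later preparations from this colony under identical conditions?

Venus brightness may change considerably over three days, because the cells have left their splenic Notch ligands and each division dilutes the labelled histone. That would be troublesome if you assigned cells to groups by their final fluorescence, since the most proliferative cells would end up looking dim. You are sorting before stimulation and culturing the fractions separately, though, so each plasmablast is credited to the right starting population whatever happens to its reporter.

The measurement also matches what you want. A higher percentage of plasmablasts could merely reflect the death of other cells, but bead counts from equally seeded wells give absolute live yield. Requiring both CD138 and Blimp1 makes mistaken identity unlikely, and your purity check covers poor separation. Modest mixing between the fractions would tend to shrink their difference. A twofold advantage repeated within each of six mice is hard to attribute to pipetting or one unusual animal.

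Could the dim fraction win for some reason unrelated to Notch? Certainly, since it might differ in maturity, survive sorting better or include cells already closer to differentiation. Those possibilities would matter for a claim that Notch restrains plasmablast formation. Your later preparations, however, will use the same colony, gate and culture conditions, so whichever difference produces the advantage should carry over. You do not need to know whether it acts through division, survival or differentiation to benefit from it.

Yield per spleen would also depend on how abundant the dim cells are, and these counts do not describe their ultrastructure. Neither point changes the comparison you have asked about, which is how many plasmablasts each fraction returns per seeded cell.

With that result, I would choose the dim fraction and go ahead as planned. The ratio will vary somewhat between preparations, but I would be quite confident that it remains the better yielding of the two.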